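One clear hole in a bacterial lawn can start from one virus or from a hundred stuck together. When a biguanide sanitizer clumps bacterial viruses, the holes become fewer, and viruses that are still infectious get reported as killed.

Candida yeast missing the enzyme Cht3 fail to separate in rich broth. A cytometer takes each bunch for a cell, giving too few cells and too much signal apiece. In both assays, whatever stays together is recorded as one.

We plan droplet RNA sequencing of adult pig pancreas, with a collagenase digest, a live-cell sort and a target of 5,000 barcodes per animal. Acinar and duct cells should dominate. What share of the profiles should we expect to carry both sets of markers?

Droplets also take in connected cells as one item. An acinar cell still bound to a duct cell would supply extra RNA and both signatures, so the share could exceed the chance prediction and be mistaken for acinar-to-ductal conversion.

No exact share can be forecast for this preparation. Overall doublet estimates in epithelia can run to about 30% even after sorting, probably through retained junctions, so exceeding the platform's rate does not establish a cell type.

1. Within each animal, average the acinar and duct mean profiles.
2. Test whether the mixed cluster correlates with this mixture at 0.99 or higher.
3. Look for raised UMI and gene counts, no unique markers and concentrated DoubletFinder calls.
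4. If all hold, remove the cluster and report putative doublets.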